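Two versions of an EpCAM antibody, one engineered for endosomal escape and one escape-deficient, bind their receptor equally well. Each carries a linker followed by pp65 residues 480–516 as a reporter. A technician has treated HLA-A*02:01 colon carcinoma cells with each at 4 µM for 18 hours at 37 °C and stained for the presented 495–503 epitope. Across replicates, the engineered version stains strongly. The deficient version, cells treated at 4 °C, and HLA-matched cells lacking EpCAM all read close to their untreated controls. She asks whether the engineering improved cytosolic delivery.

Presentation can mislead when a fusion ends at the epitope's last residue, because that finished end can load surface MHC-I from the medium. Here the epitope ends at 503 and the fusion runs to 516. Thirteen native residues block such loading and are enough for processing after uptake, so the ordinary comparison applies.

Start from how a stained complex forms. The antibody binds, enters an endosome, and releases some cargo into the cytosol. The proteasome cuts the epitope's C-terminus, the transporter TAP carries the peptide into the endoplasmic reticulum, and the trimmed peptide travels to the surface on MHC-I. Below saturation, fluorescence is approximately F = B + kD, where B is baseline staining, D is the amount delivered, and k combines processing and detection efficiency.

First, take the median fluorescence of live, single cells in each sample, using the same instrument settings throughout.

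Second, estimate B from untreated cells stained in the same run, and subtract it. What remains estimates kD.

Third, compare the antibodies. They carry the same peptide into the same cells, so k should be shared, and F(engineered) − F(deficient) = k × [D(engineered) − D(deficient)]. A positive difference therefore means greater delivery.

Fourth, calculate that difference within each independent replicate and report its mean and confidence interval. Avoid a fold change between baseline-subtracted values, since the deficient version gives a denominator near zero.

Fifth, report the existing controls alongside it. The chilled cells show that the signal needs active cells, and the EpCAM-negative cells show that it needs the receptor. Equal binding argues against better receptor occupancy as the explanation.

Provided the interval lies above zero, she can conclude that the engineering improved cytosolic delivery, using the constructs she already has. Because k is unknown, the result is a relative measure and does not give the percentage of antibody that escaped.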